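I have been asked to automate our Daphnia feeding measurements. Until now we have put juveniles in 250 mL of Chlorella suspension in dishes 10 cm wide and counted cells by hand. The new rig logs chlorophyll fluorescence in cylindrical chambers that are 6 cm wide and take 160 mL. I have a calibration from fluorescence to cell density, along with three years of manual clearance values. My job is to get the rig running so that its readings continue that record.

My calibration covers the detector, but will the animals feed the same way? The dishes hold water 3.2 cm deep, giving a depth-to-diameter ratio of 0.32. The chambers hold 5.7 cm, giving 0.94. I should expect slower swimming and lower clearance there, which even a perfect sensor would report as a break in our record. Aeration and blank subtraction would leave it in place.

I would rather match the old proportions. With V = 160 mL and r = 0.32, D = (4V/(πr))^(1/3) gives a chamber 8.6 cm wide. I will ask whether the rig accepts one.

Matching ratios across volumes is only an inference, so either way I need chambers and dishes running side by side, each with six grazed replicates and six blanks. I will equalise body size, animals per litre, food and mixing, and compare oxygen and blank densities. For both, I will calculate V × ln(final blank density/final grazed density)/(animals × hours).

Directional light could override the shape pattern, so the excitation lamp must follow its normal schedule during that check.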